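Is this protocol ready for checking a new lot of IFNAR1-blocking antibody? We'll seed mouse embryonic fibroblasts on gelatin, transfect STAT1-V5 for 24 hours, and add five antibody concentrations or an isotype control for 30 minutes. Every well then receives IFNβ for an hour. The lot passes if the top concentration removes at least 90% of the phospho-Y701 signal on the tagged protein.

Look at what your pass mark requires: nearly all the signal on an artificially plentiful protein must come from the receptor. Raising a signaling protein's concentration can let it become activated independently of its normal input. Blocking that input then leaves a floor, however good the blocker is.

For you, that floor would be phosphorylated STAT1-V5. The inhibition curve would level off early, and you could reject an antibody that blocks perfectly. An isotype control can't distinguish this from incomplete blockade.

Transiently overexpressed STAT1 can be phosphorylated on Y701 even in fibroblasts with no IFNAR1 at all. Don't assume that background is just plasmid-induced interferon, which your antibody ought to block. Equally, don't assume that you will have any. The evidence is slim, some human lines show none at rest, and the reason for the disagreement hasn't been tested.

I would revise before running. The easiest change is to omit the plasmid and measure endogenous phospho-Y701 relative to total STAT1. Add wells without IFNβ, and include IFNAR1-knockout cells, treated and untreated, to show what complete loss of receptor function looks like.

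If you are committed to V5, pilot those same four conditions with decreasing plasmid amounts, plus empty-vector and untransfected wells. Lower expression may help, though that remains untested. Apply your 90% criterion only once wild-type induction is clear and the knockout signal is comfortably below a tenth of the stimulated wild-type signal.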